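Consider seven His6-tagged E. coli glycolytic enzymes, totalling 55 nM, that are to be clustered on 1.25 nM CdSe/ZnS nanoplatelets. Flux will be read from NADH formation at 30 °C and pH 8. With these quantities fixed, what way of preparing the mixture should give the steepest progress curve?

Each multimer carries several tags, so it can bridge particles, and the measured flux comes from the resulting clusters. Assume that bound enzymes rearrange little. Arrival order could then determine their positions or their share of the surface, which premixing leaves uncontrolled.

The ranking itself comes from observation: pathway order gives more flux than premixing, and reverse order gives less. Results differ between labs, so check yours against a matched premix. Begin with all the platelets, add enzymes in pathway order 10 minutes apart, and incubate for at least 3 hours in darkness at 4 °C.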